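A system that already receives an input responds weakly when given more, however much that input matters.

Nitrate, for example, represses the genes for leghemoglobin, which carries oxygen in legume nodules. If control plants get the small nitrate dose customary in growth solutions, some repression precedes the experiment. The most sensitive genes lose the most apparent response, which distorts comparisons among them.

A methylation-dependent DNA switch introduced into a leaf can even seem wholly indifferent to a methylating enzyme. The leaf has probably modified the switch itself, and the dependence emerges when methylation is removed. Both problems call for lowering the background.

**Worked case**

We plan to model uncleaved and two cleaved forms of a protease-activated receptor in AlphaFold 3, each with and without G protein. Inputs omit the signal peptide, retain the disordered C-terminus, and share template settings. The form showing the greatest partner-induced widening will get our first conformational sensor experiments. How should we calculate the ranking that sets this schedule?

Every score will subtract a reference assumed to be unstimulated, so any stimulus within that reference gets subtracted too. The G protein matches the added nitrate or enzyme, while the receptor's tail matches the background supply. A form whose tail often occupies the cavity would probably begin wider, score lower and be wrongly postponed. Insertion rates and displacements aren't established, so no correction factor is available.

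The reference must be predicted afresh, because AlphaFold 3 can build the helices around an inserted tail even when that tail has low confidence. Give all three forms one endpoint just after helix 8, and test that a slightly different boundary behaves similarly. Run 20 seeds of five models for each condition. Measure the 3.50–6.36 and 5.58–8.47 Cα distances, compare with full-length runs to gauge the tail's contribution, and base the provisional ranking on shifts between the truncated ensembles with and without G protein.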